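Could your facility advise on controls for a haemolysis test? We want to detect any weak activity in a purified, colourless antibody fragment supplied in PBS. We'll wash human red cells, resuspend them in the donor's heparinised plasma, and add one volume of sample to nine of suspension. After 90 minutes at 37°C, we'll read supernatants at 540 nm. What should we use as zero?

Sample colour is the usual worry at 540 nm, but your fragment has none.

Your design does resemble one in which the blank causes damage that the sample escapes, so that subtraction hides real activity. Washed red cells can lyse in protein-free PBS while a test protein protects them, probably by coating surfaces and membranes. Such assays need an inert protein as zero, because matching PBS proves little. That requires a blank short of protein, however, and all your wells will be rich in plasma.

Use the ordinary vehicle control, with one volume of PBS to nine of the same suspension. Prepare detergent-lysed wells at the same final volume, and calculate 100 × (sample − vehicle) / (detergent − vehicle).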